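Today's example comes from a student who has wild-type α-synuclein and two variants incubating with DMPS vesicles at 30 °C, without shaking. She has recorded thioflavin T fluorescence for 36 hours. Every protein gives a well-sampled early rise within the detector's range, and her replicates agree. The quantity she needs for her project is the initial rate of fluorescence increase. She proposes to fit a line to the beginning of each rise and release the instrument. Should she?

Yes, she should. Recall when a run this short gets us into trouble. On DMPS, a slow variant can remain quiet, or rest on a temporary plateau, for 200 to 300 hours before far overtaking wild type. Anyone ranking eventual signals, or claiming that a variant never aggregates, therefore needs at least 400 hours and structural measurements along the way.

But look at what she is measuring. An initial rate belongs to the start of the curve, and she has already captured that for all three proteins. Nothing that happens in the second week can alter it.

So she proceeds in the ordinary way. She subtracts the blank containing dye and vesicles, selects the early linear region by the same criterion in every well, and fits F = a + bt, where F is fluorescence and t is time. She checks the residuals for curvature and reports the mean slope b, with its spread, for each protein. She labels these as initial fluorescence rates, and the next person can have the reader.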